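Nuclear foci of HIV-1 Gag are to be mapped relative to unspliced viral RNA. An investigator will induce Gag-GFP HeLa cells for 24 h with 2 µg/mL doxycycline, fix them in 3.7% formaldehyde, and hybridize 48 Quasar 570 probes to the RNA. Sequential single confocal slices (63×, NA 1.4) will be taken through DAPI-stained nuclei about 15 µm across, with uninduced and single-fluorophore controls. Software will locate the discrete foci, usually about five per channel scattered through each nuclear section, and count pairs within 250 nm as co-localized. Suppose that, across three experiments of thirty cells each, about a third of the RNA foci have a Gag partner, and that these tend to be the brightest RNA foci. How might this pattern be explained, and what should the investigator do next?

The likeliest explanation is that Gag gathers with unspliced viral RNA at its transcription sites. The investigator should next test whether the bright, paired foci are those sites.

Could a 250 nm cutoff simply be collecting chance neighbours? A nuclear section 15 µm across covers roughly 180 µm², and five circles of radius 250 nm cover about 1 µm². Only about 0.6% of randomly placed RNA foci would have a partner, so a third is roughly sixty times chance. Even confining the foci to half the nucleus would leave a very large excess. Sequential imaging and the single-fluorophore controls address bleed-through from bright spots.

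Single transcripts give dim spots, whereas an active provirus holds many nascent RNAs in one place. The brightest foci are therefore good candidates for transcription sites, where Gag could bind newly made RNA.

DNA FISH for the provirus should place it at the paired foci, and brief transcription inhibition with actinomycin D should make their bright RNA signal fade. Deleting Gag's nucleocapsid domain would then test whether recruitment requires RNA binding.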